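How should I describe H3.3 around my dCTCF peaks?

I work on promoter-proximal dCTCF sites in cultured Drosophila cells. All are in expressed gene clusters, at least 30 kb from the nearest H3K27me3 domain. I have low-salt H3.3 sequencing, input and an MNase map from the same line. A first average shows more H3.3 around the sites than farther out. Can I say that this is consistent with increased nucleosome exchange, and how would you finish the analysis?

The detail that matters is the 30 kb between your sites and the nearest H3K27me3 domain. It means that your proposed wording is reasonable.

The combination of dCTCF and H3.3 deserves a second look when the protein sits at the edge of such a domain. There, H3.3 peaks a few hundred base pairs to the euchromatic side, while metabolic labeling of new histones indicates less turnover than in the surrounding chromatin. Anyone reading speed from the variant would get the sign wrong. That mismatch is not seen at dCTCF sites away from boundaries, and yours are far outside the distance involved. The general association between H3.3 and exchange is the appropriate starting point.

I would finish with a standard profile.

1. Scale the libraries for sequencing depth and calculate H3.3 enrichment over input.
2. Center the windows on dCTCF summits, extending a few kilobases each way. Because these sites are near promoters, orient them by the direction of transcription.
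3. Plot the mean, and add a heat map to make sure a handful of strong loci are not producing it.
4. Compare a fixed central window with flanking windows, resampling sites to get an interval for the difference.
5. Put the MNase profile underneath, so readers can see where the nucleosomes are. A narrow gap over the bound protein would be unsurprising.

You have no transitions to locate and no boundary classes to separate, and you should not attach a warning that turnover is probably lower merely because dCTCF is present.

If the enrichment holds, write: "H3.3 is enriched around these dCTCF sites, consistent with the elevated nucleosome exchange typical of active promoters." Keep it as a qualitative statement about the group. Actual rates would require time-resolved labeling, and showing that dCTCF causes the exchange would require a perturbation, but your sentence claims neither.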